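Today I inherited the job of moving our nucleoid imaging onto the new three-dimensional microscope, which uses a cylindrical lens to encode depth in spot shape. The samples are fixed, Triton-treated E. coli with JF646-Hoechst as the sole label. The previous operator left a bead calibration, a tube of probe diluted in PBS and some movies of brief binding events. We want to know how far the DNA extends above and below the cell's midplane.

Depth fitting needs photons, especially with the lens spreading each spot, so I should reconsider that PBS. My instinct says a probe that blinks by binding needs no additives, and that thiols might darken it. But these conjugates are brighter in Tris with cysteamine, with much the same binding times, and changing the optics won't alter that chemistry.

I'll mix 100 mM Tris, 100 mM cysteamine and 10 mM NaCl that morning, then adjust to pH 8.0. I can skip the scavenger. Starting at 400 pM probe, I'll approach 800 pM only if the elongated spots stay apart. I'll take 10,000–15,000 frames of 20–30 ms with inclined illumination at 1–5 kW/cm².

JF503 gains most, so I shouldn't promise its improvement for JF646. I'll measure ours on one field in both buffers, holding settings constant and washing at least three times between them. Photons per frame and nearest-neighbour precision come first, on unmerged data. Provided events aren't shorter and their rate is stable, I'll merge consecutive localisations and measure the DNA's depth.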